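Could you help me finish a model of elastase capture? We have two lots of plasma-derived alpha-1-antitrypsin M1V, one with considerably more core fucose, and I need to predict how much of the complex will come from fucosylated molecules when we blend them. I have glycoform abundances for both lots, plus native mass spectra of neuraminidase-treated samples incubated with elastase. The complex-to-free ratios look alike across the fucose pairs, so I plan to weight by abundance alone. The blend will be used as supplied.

Measure your weights on undigested protein first. Your blend will be sialylated, and in that state core fucose favors M1V complexes. Neuraminidase removes this advantage while leaving the fucose in place, probably because the effect works through the glycan's tips. Abundance alone would therefore underpredict the fucosylated share.

1. Run untreated and fully desialylated aliquots of each lot at one substoichiometric elastase dose, in at least three independent experiments.
2. Choose resolved pairs differing only by 146 Da. Calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated).
3. Expect F near one after digestion and above one without it. Put only the untreated values into your model.
4. Within each pair, estimate the fucosylated share of complex as Fp/(Fp + 1 − p), where p is the fucosylated share of the remaining free inhibitor. The starting share approximates p when little inhibitor is consumed.

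Test the prediction on an untreated blend at your intended dose, since these ratios are not equilibrium constants. Repeat the comparison if you change variant or inhibitor.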